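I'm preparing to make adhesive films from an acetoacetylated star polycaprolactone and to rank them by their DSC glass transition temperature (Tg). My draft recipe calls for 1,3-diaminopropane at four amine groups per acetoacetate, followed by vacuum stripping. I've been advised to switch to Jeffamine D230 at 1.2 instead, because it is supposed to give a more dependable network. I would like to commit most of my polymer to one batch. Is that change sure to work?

No, it isn't certain for your polymer, although it is the right first choice. In THF-cast networks of acetoacetylated branched polyglycerol, diaminopropane at 2.4 or more amine groups per acetoacetate lowers Tg even after stripping, while nitrogen content still looks stoichiometric. In that system the fix works: Jeffamine gives a Tg plateau without the extra infrared bands that accompany the fall. Other polyols are untested, so treat your original excess as unsafe.

The cause is unsettled. Diaminopropane may cyclize after attaching at one end, or heating with the excess may cleave esters or leave acetoacetates unlinked. Ester cleavage would matter particularly for a polyester like yours. With most of your stock at stake, make small films first.

1. Prepare two portions of polymer, each containing 0.48 mmol of acetoacetate in 9.6 mL of THF.
2. Give one 0.288 mmol of Jeffamine, about 66 mg, for 1.2 amine groups per acetoacetate. Give the other the largest excess you might use, such as 0.96 mmol for a feed of 4.
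3. Cast in 5 cm Teflon dishes and evaporate overnight at room temperature. Cure for 1 hour under vacuum at 85 °C.
4. Remove free Jeffamine from both by identical Soxhlet extraction with ethanol, then dry them.
5. Take Tg from the second DSC heating at 10 °C/min.
6. Look for enamine bands at 1649 and 1597 cm⁻¹, and compare the films at the warning positions, 1739 and 1238 cm⁻¹. Your backbone also absorbs in those regions, so judge differences between the spectra. Nitrogen analysis cannot replace this comparison.

If your polymer behaves like polyglycerol, expect similar Tg values and no growth in the warning bands. A lower Tg or stronger bands in the second film rules out that excess. Once the 1.2 film comes through extraction intact and shows the enamine bands, make the main batch with Jeffamine at 1.2.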